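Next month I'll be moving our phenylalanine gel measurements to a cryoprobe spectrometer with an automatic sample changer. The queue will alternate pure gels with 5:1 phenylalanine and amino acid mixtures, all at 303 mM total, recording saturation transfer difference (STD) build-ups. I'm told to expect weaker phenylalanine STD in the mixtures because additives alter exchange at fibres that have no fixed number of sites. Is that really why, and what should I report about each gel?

That explanation is possible, but it hasn't been demonstrated. Dilution could contribute too, as the mixtures contain one-sixth less gelator. What I can rely on is that the STD falls in gels that stiffen, soften or don't change. Whichever spectrometer records it, the fall alone can't distinguish displacement from an additive joining the fibres.

So my main change is to queue additive-free controls at about 253 mM. Each tube also needs a proton spectrum with a coaxial standard and a 10-second recycle delay, to give dissolved phenylalanine. I'll compare STDmax × k after fitting STD(t) = STDmax[1 − exp(−kt)].

Mixtures within about 10% of the control get reported as dilution or noise. Those with lower slopes and more dissolved phenylalanine need testing for softening. For lower slopes with no rise in dissolved phenylalanine, I'll report net displacement as unlikely. I'll send those for wet-gel carbon-13 cross-polarisation magic angle spinning to detect rigid additive, and diffraction to look for separate crystals. I'll fill in the stiffness column from the rheometer.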